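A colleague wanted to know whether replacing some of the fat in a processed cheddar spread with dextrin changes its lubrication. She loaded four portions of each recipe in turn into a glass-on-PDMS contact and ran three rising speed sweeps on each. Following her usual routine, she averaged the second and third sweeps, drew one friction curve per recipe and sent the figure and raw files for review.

Dropping the opening sweep as running-in is customary, but here it discards the measurement closest to the intact spread. Rubbing seems to break the emulsion and coat the contact with fat, lowering subsequent friction. A full-fat spread may change considerably while a dextrin-rich one barely moves, so her figure could misstate the very difference she wants.

She should redraw it using the mean and standard deviation of the four first sweeps for each recipe, provided each portion was fresh and had no preliminary sliding. Any dip in an individual trace deserves a flag, as breakdown may have begun there. She can then compare recipes at the boundary peak and at preselected speeds.

Sweeps two and three should each get their own average. For every portion, (μ₁ − μ₃)/μ₁ gives the fraction of peak friction lost by sweep three, which helps her judge shear stability.

The fat film remains an inference. Running a stable Newtonian oil on fresh pins would show whether the surfaces alone produce similar drift.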